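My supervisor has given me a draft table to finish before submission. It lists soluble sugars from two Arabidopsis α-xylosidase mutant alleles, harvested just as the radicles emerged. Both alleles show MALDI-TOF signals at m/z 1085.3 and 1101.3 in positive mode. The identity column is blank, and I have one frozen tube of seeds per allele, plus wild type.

The first entry is easy enough: putative sodiated Hex₄Pent₃. Writing "potassium adduct" for the second would be a guess. An oxidized sodium adduct also rounds to 1101.3, and in this material it could be a major product that our paper would miss.

Those tubes are best spent on negative-mode LC-MS/MS at high resolution, because deprotonation takes the metals out of the problem. I will make 70% ethanol extracts with no glycanase, clarify and dry them, and inject them in water. A pure, unmodified sugar processed in parallel will expose handling artefacts.

I need chromatograms for 1061.341 and for 1077.336, one oxygen higher. Should the latter fragment to 941, losing 136 Da where the ordinary sugar loses 120, I can assign oxidation to the reducing-end residue.

In that case, the table gains a separate row, with areas relative to sucrose if its level is stable. I will not convert areas to molar percentages without standards, as ionization may differ. If we submit with MALDI alone, the entry must read "oxidized sodium adduct, unmodified potassium adduct, or both."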